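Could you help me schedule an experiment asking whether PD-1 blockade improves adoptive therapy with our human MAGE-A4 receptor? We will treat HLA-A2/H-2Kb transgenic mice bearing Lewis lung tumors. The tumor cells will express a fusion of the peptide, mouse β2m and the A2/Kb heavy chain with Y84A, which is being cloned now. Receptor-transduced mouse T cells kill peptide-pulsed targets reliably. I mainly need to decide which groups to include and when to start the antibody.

Your fusion pairs mouse β2m with a chimeric heavy chain carrying Y84A. Such single-chain trimers, including disulfide-trapped versions, can fail to stimulate a proven receptor at all. You might then conclude that blockade adds nothing when the transferred cells never saw antigen.

1. Rebuild with the human β2m leader, epitope, cysteine-free 15-residue glycine-serine linker, mature human β2m, 20-residue glycine-serine linker and membrane-anchored A2/Kb, in that order. Keep Y84 and add H74L (mature numbering). Make an irrelevant-epitope control too.
2. Stain for human β2m, then test killing and cytokine release against both lines, including undiluted supernatant and pulsed positive controls. This design has limited support, and which change restores recognition is unknown, so require a specific response before booking mice.
3. Compare engineered and parental tumor growth in your transgenics. Human β2m need not provoke rejection.
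4. Use those growth curves to choose a day when tumors are established. Randomize mice to specific or control T cells, each with anti-PD-1 or isotype antibody. Starting antibody at transfer is a reasonable first schedule.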